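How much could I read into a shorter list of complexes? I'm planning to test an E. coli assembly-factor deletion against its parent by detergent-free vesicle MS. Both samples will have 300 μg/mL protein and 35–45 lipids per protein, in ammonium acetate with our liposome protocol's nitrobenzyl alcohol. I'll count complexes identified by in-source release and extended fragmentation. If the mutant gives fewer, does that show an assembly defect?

Best answer. Unequal loading is the first thing most readers would suspect, but you've matched the protein concentrations.

Your count, however, depends on conditions inherited from a differently composed sample. Whenever a method's weak point changes with the material, its old recipe may solve the wrong problem, and technical dropouts can pass for real absences.

Liposome recipes probably need their strength to disperse up to 1,000 lipids per protein. Your vesicles have little lipid but aggregate readily. Whichever sample stops spraying sooner will yield fewer identifications, so you could diagnose an assembly defect from a short run. The list alone wouldn't establish one.

Fit the supercharger to these protein-rich membranes by replacing the strong agent with plain glycerol. Although normally removed for native MS, it charges enough to release complexes and keeps bacterial vesicles spraying for around two hours. Start both strains at 5% (v/v) in 500 mM ammonium acetate, with matched emitters and source settings. Confirm that each holds its signal for the full 2,000 or so microscans per spectrum, and compare only completed acquisitions from independent cultures before following up any missing complex.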